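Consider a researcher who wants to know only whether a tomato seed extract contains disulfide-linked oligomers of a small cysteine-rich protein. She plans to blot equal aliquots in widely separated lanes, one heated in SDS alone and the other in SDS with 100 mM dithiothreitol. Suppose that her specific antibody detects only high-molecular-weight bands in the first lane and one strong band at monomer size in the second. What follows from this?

The interpretation can be derived from what each reagent does.

1. Heating in SDS disrupts most noncovalent associations while leaving disulfides intact. A free chain of mass m runs near m, and n such chains joined covalently run at roughly n × m. Linkage to other proteins also slows the chain.

2. The first lane therefore places the protein in large complexes that withstand SDS. Taken alone, it doesn't identify what holds them together.

3. Dithiothreitol cleaves disulfides. Complexes that depend on those bonds release their chains, and the signal moves to m. Complexes that hold together independently of disulfides stay high on the gel.

4. The aliquots come from one extract and differ only in the reductant. Loss of the upper bands, together with the appearance of strong monomer, therefore shows that the complexes depend on disulfides.

5. To express this numerically, let M, D and O be the background-corrected monomer, dimer and oligomer signals, and define f = O/(M + D + O). Here f is near one without reductant and near zero with it, which is as large a shift as the measurement allows.

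The same formula shows when a different design is needed. Since f cannot exceed one, two samples that both run wholly as oligomer receive the same score even if they differ in crosslinking. Someone ranking such samples would give them identical partial reduction to bring monomer and oligomer into view together.

This researcher is asking whether the linked forms are present in a single extract, and the two extremes answer that fully. She should show the paired lanes with their size markers, state the treatments, and conclude that the extract contains the protein in disulfide-linked oligomers.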